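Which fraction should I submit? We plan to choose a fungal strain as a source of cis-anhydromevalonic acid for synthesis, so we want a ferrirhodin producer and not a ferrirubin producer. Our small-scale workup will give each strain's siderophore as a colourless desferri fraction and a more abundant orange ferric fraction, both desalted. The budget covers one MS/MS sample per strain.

Best answer: You're choosing between two forms of a molecule for telling isomers apart. Different forms can break along different pathways, so the one with more signal may say less about structure.

Here the orange complexes give similar spectra whether cis or trans. Relying on them, you could scale up a strain that makes the wrong acid.

Submit the colourless fraction, because the iron-free ligands can be distinguished directly. That's an observed rule with no known explanation. Ask for [M+H]⁺ at m/z 958.47, avoiding metal adducts, at about 35% normalized collision energy in an ion trap. Reject strains showing a strong 828.399, since losing internal hydroxyornithine (130.074 Da) while holding all three acyl groups marks trans. A faint 828 can come from cis too. Keep strains whose sparse spectra are dominated by successive 112.052 Da acyl losses.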